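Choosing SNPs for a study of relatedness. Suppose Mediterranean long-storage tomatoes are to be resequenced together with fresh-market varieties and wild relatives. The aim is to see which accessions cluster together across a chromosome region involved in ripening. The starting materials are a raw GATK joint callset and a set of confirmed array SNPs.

Confirmed markers can be badly called in sequencing data, so clean them before variant recalibration. Discard those whose own calls show QD < 2, FS > 60, MQ < 40 or SOR > 3. Make the rest the training and truth set, assign a 95% prior, and apply the model to the raw calls. For SNPs on which filtering methods conflict, this recovers a hard-filtered benchmark's clusters better than uncleaned training or hard filtering alone in some tomato material. For these accessions, train on the cleaned markers.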